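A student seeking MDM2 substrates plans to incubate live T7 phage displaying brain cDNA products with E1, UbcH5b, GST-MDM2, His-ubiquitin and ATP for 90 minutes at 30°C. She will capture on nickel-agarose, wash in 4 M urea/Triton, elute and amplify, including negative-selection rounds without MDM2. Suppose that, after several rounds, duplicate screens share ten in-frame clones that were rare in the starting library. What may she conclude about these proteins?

The obvious reading is that MDM2 ubiquitinates the ten displayed proteins, since the urea wash favours covalently attached His-ubiquitin and negative selection removes clones captured without MDM2. That reading would fail if capture were driven by ubiquitination of the phage coat itself. However, every clone has the same coat, so this would add background without favouring particular inserts. It would not explain the same ten rare, in-frame clones rising in both screens, which points to selection for what they display. The first reading therefore holds: she may conclude that these proteins, or their displayed fragments, are good candidate MDM2 substrates in vitro, ready for individual confirmation and testing in cells.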